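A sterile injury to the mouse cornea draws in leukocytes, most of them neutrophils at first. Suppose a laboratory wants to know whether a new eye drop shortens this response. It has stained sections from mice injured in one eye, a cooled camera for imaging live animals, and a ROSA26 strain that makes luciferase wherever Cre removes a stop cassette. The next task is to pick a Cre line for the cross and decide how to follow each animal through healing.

Choose the line by how well the injured eye stands out in a living mouse, and make LysM-Cre the first candidate. S100A8-Cre is nominally more specific for neutrophils, but in uveitis it can fail to distinguish an eye full of them from a healthy one. Exposed skin in that line glows before any injury and may mask the eye, although the cause is unproven. The evidence for this ranking is thin and may not extend to the cornea, so run the following procedure as a pilot first.

1. Breed reporters on an albino background if possible. Image them before injury, and exclude any whose ocular signal is more than two standard deviations from the genotype mean.
2. Inject luciferin from a single aliquoted batch ten minutes before imaging. Dilate the pupils with phenylephrine, and cover the ears and snout.
3. Average three or four exposures, beginning at three minutes each and adjusting for brightness. Expect repeats to differ by about 15–20%.
4. Measure flux over both eyes and the fur on top of the head.
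5. For every session, calculate D = (injured eye flux − fellow eye flux) / fur flux. Background is high and shifts between sessions, so an eye's raw rise from baseline can greatly exaggerate inflammation.
6. Accept the driver only if D exceeds baseline and sham values and follows the time course found by flow cytometry. Confirm the inflammation independently.
7. If contrast is absent, image excised globes cleaned of surrounding tissue. A difference that emerges only then suggests masking, and the line remains unsuitable for live measurements.

Once a line passes, compare D over time between treated and vehicle groups. LysM labels myeloid cells broadly, so determine the neutrophil fraction separately. D is a relative signal that neither counts cells nor separates the eye from inflamed tissue around it.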